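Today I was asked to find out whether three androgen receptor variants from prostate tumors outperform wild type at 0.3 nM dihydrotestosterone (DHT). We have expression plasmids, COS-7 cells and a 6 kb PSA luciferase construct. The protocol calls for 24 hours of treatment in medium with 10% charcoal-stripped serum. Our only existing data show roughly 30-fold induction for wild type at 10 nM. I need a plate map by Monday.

A reporter's hormone requirement depends heavily on its promoter and can far exceed what receptor affinity suggests. Under these conditions, I should expect PSA to give just 1- to 2-fold even at 1 nM. At 0.3 nM, all four receptors could look identical simply because the promoter is off.

I will therefore ask the low-dose question with two hormone response elements upstream of a TATA box. Not every laboratory sees the same promoter gap, so Monday's plate will be a wild-type pilot of both reporters with vehicle and 0.1, 0.3, 1, 2, 3, 5, 10, 30 and 100 nM. If PSA responds at 10 nM but stays flat where the tandem reporter rises, the promoter is probably responsible.

For the variants, I will normalize to receptor protein and express everything relative to vehicle-treated wild type. Then I will calculate 100 × (variant / wild type − 1) in vehicle and at each responsive dose. Anything interesting gets retested on PSA within its responsive range, since a gain can reverse with dose or promoter.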